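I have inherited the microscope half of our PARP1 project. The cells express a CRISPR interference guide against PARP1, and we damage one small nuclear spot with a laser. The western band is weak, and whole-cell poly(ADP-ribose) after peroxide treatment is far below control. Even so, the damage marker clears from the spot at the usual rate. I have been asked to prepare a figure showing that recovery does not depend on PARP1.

What do I actually know about the spot? Both validations describe whole cells. Peroxide makes demands on PARP1 across the nucleus, whereas one tiny lesion could draw enough from the remaining pool to behave almost normally.

I will stain for endogenous PARP1 and its product, poly(ADP-ribose), before irradiation and throughout recovery. Cells with a non-targeting guide will set the timing, and I will add later samples to catch delayed arrival. Laser dose, antibodies, and imaging settings must match.

For each time, recruitment is spot intensity minus intensity in an undamaged region of the same nucleus. Residual recruitment is the knockdown value divided by the control value, wherever the control clearly exceeds background. I will treat the polymer signal likewise. I know of no safe cutoff, so I need the two readouts to agree.

If PARP1 and polymer still appear, my caption will say that recovery was unchanged at this depletion and that dependence remains unresolved. I will then repeat the imaging in a knockout. Claiming independence requires normal recovery with local activity suppressed throughout.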